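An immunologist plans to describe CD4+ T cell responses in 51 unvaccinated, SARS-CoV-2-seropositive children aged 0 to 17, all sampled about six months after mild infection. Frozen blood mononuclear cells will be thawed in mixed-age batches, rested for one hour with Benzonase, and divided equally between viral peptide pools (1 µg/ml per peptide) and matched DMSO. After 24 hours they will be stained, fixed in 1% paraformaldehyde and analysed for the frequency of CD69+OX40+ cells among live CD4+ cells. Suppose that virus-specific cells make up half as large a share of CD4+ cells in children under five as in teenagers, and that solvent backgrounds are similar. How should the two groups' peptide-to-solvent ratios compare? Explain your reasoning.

The DMSO well measures background activation, B, while the peptide well measures that background plus the responding virus-specific cells, S. The ratio is therefore (B + S)/B, or 1 + S/B. With similar backgrounds, halving S halves the amount by which the ratio exceeds one.

Young children have proportionally more naive CD4+ cells, which contribute little in a 24-hour assay. That might explain why their specific share is smaller, but it is already included in a frequency expressed per total CD4+ cells and needs no further correction. Mixed-age batches spread thawing and staining variation across both groups, and time since infection is matched.

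For illustration, take a background of 0.1% and specific frequencies of 0.8% in teenagers and 0.4% in the under-fives. The ratios would be 9 and 5. With weaker responses of 0.2% and 0.1%, they would be 3 and 2.

The under-fives should therefore have lower ratios, with about half the teenagers' excess over one, and the ratio itself approaching half when responses are well above background.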